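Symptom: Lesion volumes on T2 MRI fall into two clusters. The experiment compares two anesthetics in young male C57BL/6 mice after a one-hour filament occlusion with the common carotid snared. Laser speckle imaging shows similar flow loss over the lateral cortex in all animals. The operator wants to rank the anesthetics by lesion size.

A quick ranking could blame an anesthetic for differences in vascular anatomy. About half of these mice need carotid flow to supply the posterior cerebral artery, so the snare can add hippocampal and thalamic infarcts, roughly doubling volume. Lateral cortical speckle readings cannot exclude this.

Repeat with the common carotid open, inserting through the external carotid stump. Temporarily tie the pterygopalatine artery to limit collateral flow, and use a 1.5 mm coating to spare the posterior artery's origin. Findings across laboratories are mixed, so inspect posterior MRI slices before and after the change.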